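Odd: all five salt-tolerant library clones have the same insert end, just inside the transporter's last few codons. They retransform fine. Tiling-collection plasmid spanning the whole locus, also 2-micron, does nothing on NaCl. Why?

My best bet is that the altered C terminus is what makes them work. Many transporters have an inhibitory or turnover signal in the cytoplasmic C-terminal tail, and losing even a few residues can leave the protein hyperactive or stuck at the surface, as happens with Pma1. Extra copies of the intact protein would still be regulated normally. Your ORF also lacks its stop codon, so translate through the junction to the first stop and record the residues lost and gained, since the vector-encoded extension could matter. Check the other insert ends too: if they also match, you may have one clone five times, whereas different ends would argue strongly that this breakpoint was selected.

Next likeliest is a difference in expression. The library clones have lost the native 3' UTR, which may stabilize the mRNA, and the two vectors may differ in copy number or have a promoter reading into the insert. The tiling plasmid could also be wrong, rearranged, or carrying a neighbor that is harmful at high copy. Finally, your clones could share a point mutation or owe their activity to another gene on the insert.

Sequence one library clone and the tiling plasmid in full. Then put the transporter alone into the library vector, with its native promoter, in three forms: full length and untagged, ending in a stop at the breakpoint, and with the exact library fusion. Amplify from wild-type DNA and use one terminator throughout. Spot several transformants on about 0.4 to 1.2 M NaCl beside the original clone and empty vector, all with the same marker and medium, because auxotrophies affect salt tolerance.

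If both short forms work and full length doesn't, loss of the tail is responsible. If only the fusion works, the added residues matter, so try an unrelated tail on the full-length protein to see whether any extension will do. If all three work, suspect the UTR or tiling plasmid, and if none does, frameshift the transporter in the original clone to see whether it is needed at all. Put any tags away from the C terminus, where they could mimic the fusion and make the normal protein seem to confer tolerance. Confirm a successful variant at the chromosomal locus.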